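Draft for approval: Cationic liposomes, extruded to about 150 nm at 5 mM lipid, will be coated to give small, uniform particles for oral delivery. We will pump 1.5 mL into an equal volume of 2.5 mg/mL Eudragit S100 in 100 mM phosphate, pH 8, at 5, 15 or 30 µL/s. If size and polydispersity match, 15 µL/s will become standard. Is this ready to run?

Comments: The acidic polymer is unlikely to pull the pH down and precipitate, given that much buffer. The weakness is that charge reversal is spread over a long time. Whenever some particles have flipped and others haven't, they can stick together.

Even your fastest feed lasts 50 seconds, during which coated, negative liposomes probably bind incoming positive ones. All three arms could be equally oversized, and you would standardise an aggregating method. Agreement among slow feeds doesn't show that rate is unimportant, so revise as follows.

1. Record size, polydispersity and zeta potential before coating.
2. Run replicates at 15 µL/s, at 250 µL/s (six seconds) and as one rapid injection, stirring the polymer at 1000 rpm and continuing for 30 minutes on ice.
3. Adopt the reproducible rate with the lowest size and polydispersity. Dismiss rate only if the fastest also gains nothing.
4. If aggregates remain, test S100 both below and above 2.5 mg/mL. Stay well clear of 0.25 mg/mL, where visible clumps can form, but don't assume that more is better.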